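A transporter biochemist would naturally expect a "membrane-permeant" reagent to reach an inward-facing cysteine. Yet too little may cross, so binding is only partly blocked and the modification looks mild. With enough detergent, inhibition becomes complete. An apparently resistant target may simply be one that the reagent hasn't met.

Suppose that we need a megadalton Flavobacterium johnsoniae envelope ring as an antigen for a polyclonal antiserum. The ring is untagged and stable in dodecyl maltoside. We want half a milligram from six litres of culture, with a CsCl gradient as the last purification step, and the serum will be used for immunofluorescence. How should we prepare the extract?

This job also involves removing something that a membrane shields, so treatment from outside is liable to be partial. Peptidoglycan takes the cysteine's place, and lysozyme the reagent's. Treating only whole cells probably leaves wall fragments that bring OmpA-like proteins into the antigen, and the serum could then stain the wrong structures. Since we needn't preserve the cells, we can dissolve them outright and digest afterwards.

1. Lyse in 1% dodecyl maltoside, clarify, and centrifuge for 40 minutes at 140,000 × g.
2. Digest the resuspended pellet with 0.5 mg/mL lysozyme and 5 mM EDTA in detergent buffer at 37 °C for 15 minutes.
3. Repeat the spin, and band the pellet in CsCl.
4. Confirm by mass spectrometry that ring subunits dominate before immunising.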